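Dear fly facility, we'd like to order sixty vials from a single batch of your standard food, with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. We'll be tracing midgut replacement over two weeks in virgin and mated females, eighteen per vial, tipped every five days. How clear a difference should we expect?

Thanks for the details. A single batch gives you an equal start, but your groups then have five days to change it in different ways. When only the controls' environment spoils, their reaction gets subtracted from the effect you're after.

Your mated females' larvae will keep ploughing the surface, which probably limits microbes. Your virgins may instead be feeding on a growth that stimulates gut stem cells. Mating should increase replacement, but you could see no gap, or even a reversed one, and miss a real effect.

Our standard recipe can't be relied on to prevent this slime in virgin vials. Please try a few with virgins before ordering, and check daily for a shiny, tacky coating. If you see any, we'll make the whole order at 3 g/L Nipagin, so both groups get identical preservative and solvent. That level comes from experience, so confirm clean food and normal survival and laying. Please also order enough to tip both groups every two days.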